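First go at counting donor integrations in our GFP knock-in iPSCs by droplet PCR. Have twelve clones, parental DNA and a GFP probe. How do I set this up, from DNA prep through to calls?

Duplex your GFP probe, assuming it's FAM, with a HEX assay for a two-copy reference such as RPP30. All twelve clones fit on one plate in duplicate.

- Extract DNA by column and quantify by Qubit. Use cells several passages beyond transfection, since leftover donor inflates counts.
- Choose a restriction enzyme that cuts the donor but neither amplicon, so tandem copies separate. HindIII or HaeIII often suits.
- Make 20 µL reactions with probe supermix without dUTP, 900 nM primers, 250 nM probes, about 50 ng DNA and 5 units of enzyme. Include parental DNA and water.
- Allow 15 minutes at 37 °C before generating droplets. Depending on the enzyme and mix, room temperature may leave tandem copies uncut, so they count as one. Check once on a gel that about 140 ng digested in your mix smears like a digest in the enzyme's own buffer, with uncut DNA alongside.
- Run 95 °C for 10 minutes, 40 cycles of 94 °C for 30 seconds and 60 °C for a minute, then 98 °C for 10 minutes, ramping at 2 °C per second. Try an annealing gradient if clusters separate poorly.

Accept wells with over 10,000 droplets, then divide GFP concentration by reference concentration and double it. Parental should read zero, and clean clones within about 0.2 of an integer. Reproducible intermediate values suggest a mixed clone, residual donor or an abnormal reference.

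One copy fits a monoallelic knock-in, but two could be biallelic or one targeted plus one stray, so confirm with junction and wild-type allele PCRs. For plasmid donors, also test for backbone before banking.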